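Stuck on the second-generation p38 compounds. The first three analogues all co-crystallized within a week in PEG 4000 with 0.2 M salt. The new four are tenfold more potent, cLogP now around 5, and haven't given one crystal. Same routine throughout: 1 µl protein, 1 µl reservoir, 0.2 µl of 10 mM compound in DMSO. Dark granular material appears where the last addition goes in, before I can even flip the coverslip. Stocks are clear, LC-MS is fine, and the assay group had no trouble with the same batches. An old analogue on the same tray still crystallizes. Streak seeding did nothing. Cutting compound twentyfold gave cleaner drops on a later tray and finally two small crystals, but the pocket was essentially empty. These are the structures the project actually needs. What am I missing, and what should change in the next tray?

Your compound is almost certainly precipitating as the DMSO is diluted. You're adding about 0.9 mM, far above assay concentrations, while the twentyfold cut leaves 45 µM against perhaps 120 µM protein (assuming a 10 mg/ml stock), too little to fill the pocket.

Change the solvent. Dissolve dry compound at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add 0.2 µl as before. The surfactant probably keeps it dispersed. This may not suit p38, so run DMSO alongside, with protein-free and compound-free drops, and confirm binding with an omit map.

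Alternatively, form the complex dilute:

1. Dilute protein to 1 mg/ml and add two to three equivalents of compound with rapid mixing, keeping DMSO at 1 to 2%.
2. Incubate overnight at 4 °C, then spin out any solid.
3. Concentrate, spin again and set drops without further compound.
4. Seed from an old analogue's crystals across a small PEG gradient.

If both fail, soak apo or old analogue crystals for several days in 50 µl of compound-saturated stabilizing solution with 5% DMSO. The large volume supplies enough ligand despite poor solubility.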